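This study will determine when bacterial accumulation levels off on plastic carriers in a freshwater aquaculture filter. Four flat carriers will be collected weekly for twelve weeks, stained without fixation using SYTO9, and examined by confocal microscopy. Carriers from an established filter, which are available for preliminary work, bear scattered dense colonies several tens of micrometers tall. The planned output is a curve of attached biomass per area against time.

Fluorescent volume includes only material that dye reaches and the microscope detects. Dense colonies can appear as shells even on a mostly bare surface, so severalfold growth may produce a flat curve in every replicate. We will therefore accept a plateau only after checking colony interiors and independent biomass measurements.

1. We will pilot staining on the established carriers, raising concentration or incubation time until interiors stop brightening. Sterile carriers will show the background.
2. Every sampled carrier will be cut in two, with one piece reserved for imaging.
3. The second piece will be sonicated for about three minutes in filtered, chlorine-free water, then scraped and rinsed. We will pool the liquids and record their volume.
4. Flow cytometry will give total cells with SYBR Green I, and intact cells with SYBR Green I plus propidium iodide. Intracellular ATP will be total ATP minus ATP in a 0.1 µm filtrate. Each concentration will be multiplied by pooled volume and divided by sampled area.
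5. Every week, we will inspect XZ and YZ sections through the largest colonies, because projections can mask unstained centers.
6. Biovolume per area will equal foreground voxels × voxel volume ÷ imaged area. For hollow colonies, we will report this as a lower bound alongside a value obtained by filling outlines in each slice, which may include real voids.

If biovolume stalls while counts and ATP rise and colonies appear hollow, counts and ATP will define the trend, and images will describe structure. If colonies stain throughout, biovolume will remain a usable measure.

Dark centers may also reflect light attenuation or cavities, and neither stronger staining nor filling is an established remedy, so both will be checked against our counts. Those counts can themselves be biased by residual clumps, sonication damage, or extracellular DNA. We will derive no correction factor, because cells and matrix can change independently.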